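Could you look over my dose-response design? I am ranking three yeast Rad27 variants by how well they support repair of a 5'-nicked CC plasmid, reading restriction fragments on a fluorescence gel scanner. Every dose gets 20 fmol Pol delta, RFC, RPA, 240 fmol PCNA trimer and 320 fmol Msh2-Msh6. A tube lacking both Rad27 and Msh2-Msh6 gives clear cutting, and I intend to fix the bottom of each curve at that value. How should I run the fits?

Anchor the curves to a tube containing Msh2-Msh6 and no Rad27. Your proposed baseline measures Pol delta strand displacement, which Msh2-Msh6 suppresses by interacting with PCNA, even without binding the mispair. Your ratio of Msh2-Msh6 to PCNA trimer is 320/240, about 1.3, so the true starting point should be near zero. Fixing it higher could make a weak variant look dead or inhibitory.

1. Run the polymerase mix alone, with Msh2-Msh6, with Rad27, and with both. Expect the signal to collapse with Msh2-Msh6 and recover as active Rad27 is added. You can keep your Pol delta concentration.

2. Verify the collapse by raising PCNA well above Msh2-Msh6, which should bring product back. The ratio is only a guide, so titrate it in your mix.

3. Record total cut DNA and mature product separately. Displacement leaves a flap that slows one fragment, whereas mature product gives both expected sizes.

4. Fit mature product against dose, including wild-type Rad27 up to about 5 pmol per 10 µL.

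5. Repeat complete reactions with mispair-binding-defective Msh2-Msh6, since high Rad27 can produce normal bands without mismatch recognition.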